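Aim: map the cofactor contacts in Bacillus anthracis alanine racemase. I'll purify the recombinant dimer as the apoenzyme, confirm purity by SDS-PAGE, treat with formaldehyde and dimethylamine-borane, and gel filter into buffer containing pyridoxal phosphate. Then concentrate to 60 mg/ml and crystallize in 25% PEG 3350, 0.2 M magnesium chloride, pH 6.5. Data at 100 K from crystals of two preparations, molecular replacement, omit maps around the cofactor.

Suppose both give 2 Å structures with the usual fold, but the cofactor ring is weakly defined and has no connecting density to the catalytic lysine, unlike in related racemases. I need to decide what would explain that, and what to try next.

Let's start with the missing bond. Pyridoxal phosphate normally forms a Schiff base with the catalytic lysine, and that requires a primary amine. Formaldehyde and dimethylamine-borane convert accessible lysines to dimethyllysine, a tertiary amine. In the holoenzyme, the existing linkage offers the lysine some protection, but we are treating the apoenzyme, where it is free. By the time we add cofactor, it probably cannot form the bond. The phosphate could still dock in its pocket, leaving a mobile or partly occupied ring, which matches our density.

Could methylation instead have distorted the fold or dimer interface? We would need enough movement to disrupt the cofactor pocket, and that should be visible at 2 Å. Methylation usually changes backbone structure little, and we have the usual fold, so this is unlikely. Modification of that one lysine is sufficient.

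We might also consider X-ray damage, which can break the aldimine even at 100 K. It is a weaker explanation given the chemistry we performed, and we can check it by comparing maps from early and late frames. Agreement between two preparations doesn't establish a native feature, because both received the same treatment.

So our likeliest explanation is that we dimethylated the catalytic lysine, and these structures should not be used to define the native cofactor contacts. We can look for methyl density at its terminal nitrogen, although disorder could hide it, and confirm by peptide mass spectrometry. Against an untreated, reconstituted sample, we expect little racemase activity and loss of the protein-bound aldimine band near 420 nm. Next, we should crystallize unmethylated holoenzyme. If crystals require methylation, we load the cofactor first, remove the excess, and then methylate. Since borane can also reduce the aldimine, we recheck the spectrum and activity before crystallizing.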